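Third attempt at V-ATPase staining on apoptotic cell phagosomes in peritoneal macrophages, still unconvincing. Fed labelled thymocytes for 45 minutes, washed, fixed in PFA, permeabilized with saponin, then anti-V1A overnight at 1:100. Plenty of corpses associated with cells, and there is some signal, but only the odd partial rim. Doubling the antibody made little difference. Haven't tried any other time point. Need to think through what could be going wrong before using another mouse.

My best bet is that many of these corpses aren't in mature phagosomes yet. Peritoneal macrophages bind apoptotic cells very well, so association doesn't prove uptake, and a continuous 45-minute feed leaves a mixture of bound, newly engulfed and older corpses. The other main possibility is poor contrast, because V1A has a large cytosolic pool that can hide a thin rim. Since doubling the antibody did little, concentration probably isn't the limit.

Before using another mouse, I'll go back to the existing slides and take confocal stacks to see how many corpses are enclosed, and whether the antibody shows any lysosome-like puncta. Mostly external corpses would point to uptake, while no puncta anywhere would point to the staining.

I can sort out the staining in RAW264.7 or J774 cells fed IgG-coated beads, with LAMP1 as a co-stain. I'll compare 4% PFA for 10 to 15 minutes followed by 0.1% saponin, kept in every antibody and wash step, with methanol at -20°C for five minutes. A third coverslip can get 0.05% saponin for 30 to 60 seconds before fixation to release soluble V1A. If none gives rims, I'll try a validated antibody against another subunit, such as the membrane-bound a3.

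Then one mouse should cover a time course. I'll feed about five thymocytes per macrophage for 20 to 30 minutes, wash well, and fix after chases of 0, 30, 60 and 120 minutes. Biotinylating the thymocytes and adding fluorescent streptavidin before permeabilization will mark those still outside. I also need to check that the corpse label survives the chosen fixative, and I'll fix spare coverslips for restaining.

Scoring only internalized corpses, I'd read LAMP1 rings without V1A as a likely detection problem, and neither marker as slow maturation. Patchy rims may be the real pattern, so I'll measure enrichment along the LAMP1 outline. If that remains unconvincing, bafilomycin-sensitive acidification of pHrodo-labelled corpses would show V-ATPase activity, although not its localization.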